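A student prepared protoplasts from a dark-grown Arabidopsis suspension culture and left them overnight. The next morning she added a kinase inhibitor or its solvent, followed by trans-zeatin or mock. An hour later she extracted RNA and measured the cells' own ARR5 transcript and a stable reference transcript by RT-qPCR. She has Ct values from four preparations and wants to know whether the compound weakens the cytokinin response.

A measured signal is the stock of molecules already present plus whatever the hormone adds, so everything depends on which molecule is counted. With a transfected ARR5 luciferase reporter, that stock builds up overnight and presumably masks induction. Such assays need readings from about six hours after transfection, along with extra ARR2 to enlarge a weak response.

Here the molecule counted is endogenous mRNA. No luciferase contributes to the signal, and native transcripts remain inducible after an overnight rest. The usual calculation therefore holds, with no need for added ARR2.

Each efficient PCR cycle doubles the product, so the starting amount is proportional to 2^(−Ct). Dividing by the reference gives 2^(−ΔCt), where ΔCt = Ct(ARR5) − Ct(reference). Dividing treated by untreated then gives fold induction as 2^(−ΔΔCt), where ΔΔCt = ΔCt(zeatin) − ΔCt(mock).

She should check primer efficiencies, calculate ΔΔCt with and without the compound, and compare the paired values across preparations. A consistently less negative value with the compound means weaker induction, provided the mock baselines are similar.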